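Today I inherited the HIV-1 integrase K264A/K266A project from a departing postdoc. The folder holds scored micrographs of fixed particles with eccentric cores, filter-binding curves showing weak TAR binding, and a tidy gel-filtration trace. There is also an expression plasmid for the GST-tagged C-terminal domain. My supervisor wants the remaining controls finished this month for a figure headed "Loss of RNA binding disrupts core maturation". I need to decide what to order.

The usual first move would be to check folding, catalysis and LEDGF binding, then call the mutant selective. I will run those checks, but none tells me what else touches these lysines. INI1/SMARCB1 needs them too, and I should expect its binding to drop about as much as RNA binding.

So I need His-SUMO-INI1(183–304), biotinylated TAR and Alpha beads. I also need W235F as my control that retains both partners and W235E as the one that loses both. I will titrate wild type, stay below saturation, and test the partners side by side at about 100 mM NaCl. Each readout becomes (mutant − background)/(wild type − background). Reciprocal competition with wild type will check the overlap.

The INI1 evidence for this mutant comes only from the isolated domain, so I will add a full-length pull-down.

Unless INI1 binding stays with wild type and W235F within replicate scatter, that heading must change. If both interactions fall, I can defend "Mutation of a shared RNA- and INI1-binding surface disrupts core maturation". Which partner matters will remain open.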